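A cell biologist would assume that an enzyme is irrelevant if blocking it leaves a protein clipped. But on cells grown in serum, two proteases cut annexin A2 into nearly identical fragments, so inhibiting either leaves a similar band.

Likewise, non-replicating HIV particles opened with a little of the peptide melittin make DNA without their usual stabiliser, IP6, possibly because leftover membrane supports the core. In both cases, the readout can persist if something else does the job.

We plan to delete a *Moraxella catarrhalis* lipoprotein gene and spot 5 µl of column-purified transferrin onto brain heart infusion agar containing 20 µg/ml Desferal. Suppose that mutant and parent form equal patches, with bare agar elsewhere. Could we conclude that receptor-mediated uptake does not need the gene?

Again, one component is removed and only the end product is seen.

| Role | Annexin | Particles | Plate |
|---|---|---|---|
| Removed | One protease | IP6 | Lipoprotein |
| Substitute | Other protease | Possibly membrane | Probably uptake of released iron |
| Readout | Band | DNA | Patch |

An essential gene could thus be dismissed. Bare agar does not establish receptor dependence: at 20 µg/ml, even cells lacking the receptor TbpA match their parent on purified transferrin.

Repeat across 20–50 µg/ml with a TbpA-null control. Interpret only plates where that control fails and the parent grows strongly, usually 30–50. Test both ends, because failure only at the top can reflect an accessory role, as with the transporter CopB.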